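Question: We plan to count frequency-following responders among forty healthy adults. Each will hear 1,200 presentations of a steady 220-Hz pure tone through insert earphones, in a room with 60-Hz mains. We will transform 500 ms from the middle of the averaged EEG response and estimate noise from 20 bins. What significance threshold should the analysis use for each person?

Model answer: The threshold depends on how many frequencies need testing. Relying on one criterion undercounts whenever true cases can take a form that it excludes, much as a fixed glycine limit probably hides unusually tolerant members of a Campylobacter subspecies. With amplitude-modulated sound, some healthy listeners respond detectably only at a sideband, so clean sidebands must also count.

That requires sidebands in the stimulus, however, and the steady portion of a pure tone has none. There is just one target, at 220 Hz, which is clear of mains harmonics and completes 110 whole cycles in the window.

Use the ordinary single test at 0.05, without correction. Divide power at 220 Hz by mean noise power, refer it to F(2, 40), and count ratios above 3.23 as responses.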